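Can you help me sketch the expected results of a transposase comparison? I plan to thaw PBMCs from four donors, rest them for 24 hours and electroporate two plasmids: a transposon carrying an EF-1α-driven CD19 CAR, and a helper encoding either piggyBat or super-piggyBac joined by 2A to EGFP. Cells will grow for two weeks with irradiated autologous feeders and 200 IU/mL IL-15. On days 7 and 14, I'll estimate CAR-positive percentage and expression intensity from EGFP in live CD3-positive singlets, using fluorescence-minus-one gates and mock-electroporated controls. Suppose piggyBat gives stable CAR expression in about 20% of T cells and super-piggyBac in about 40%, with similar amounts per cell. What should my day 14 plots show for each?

The thing to trace is which DNA makes the green signal. Your EGFP is joined to the transposase on the helper plasmid, while the CAR is on the separate transposon. Only the sequence between the transposon ends is efficiently integrated. EGFP therefore reports recent helper expression, and the 2A link ties it to transposase production, with no fixed relationship to CAR.

The helper does not replicate in these cells, so it is diluted, degraded and silenced as they grow. Expression should peak within the first day or two. EGFP has a half-life of roughly a day, and even five to seven divisions would dilute the remaining material about thirty- to a hundredfold or more. A cell stably expressing plenty of CAR will usually be dark by day 14. Rare random integration of the helper could leave a few green cells, and feeder autofluorescence could add stray events, but neither would approach 20% or 40%.

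Consider what you would see if transposition failed completely: an early green population that faded over two weeks, much as it would after success. Fluorescence-minus-one gates and mock controls will place the threshold correctly, but cannot distinguish those outcomes.

For day 14, sketch both EGFP plots as nearly overlapping the mock, with perhaps a dim tail of a few percent at most. Day 7 may show more residual signal, but any difference would reflect helper delivery and persistence. Neither the positive percentage nor its intensity will measure CAR expression.

To see the difference you expect, stain surface CAR with labelled CD19 protein or an anti-idiotype antibody. Those plots should show about 20% positive for piggyBat and 40% for super-piggyBac, with similar median intensity within the positive gates. Alternatively, put a distinct reporter inside the transposon, linked to the CAR. Keep the helper's EGFP as a check on electroporation at 24 to 48 hours.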